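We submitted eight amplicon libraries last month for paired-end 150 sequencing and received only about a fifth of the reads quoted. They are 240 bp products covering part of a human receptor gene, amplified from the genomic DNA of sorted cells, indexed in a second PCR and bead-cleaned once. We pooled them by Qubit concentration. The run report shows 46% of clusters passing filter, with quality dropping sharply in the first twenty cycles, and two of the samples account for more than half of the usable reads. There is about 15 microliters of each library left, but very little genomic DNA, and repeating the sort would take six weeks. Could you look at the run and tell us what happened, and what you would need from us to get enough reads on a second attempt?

The likeliest cause is low base diversity, possibly worsened by overloading, although I am going by your figures rather than the run files. Amplicon clusters all show the same base in the early cycles, which impairs base calling and filtering. Your remaining libraries should be ample, with no new sort.

The imbalance is probably a separate pooling problem. Qubit counts DNA lacking complete adapters, and one cleanup can leave dimers that cluster very efficiently.

Please send:

- The run ID, loading concentration and PhiX percentage. Skewed per-cycle base composition would support low diversity, while excessive density or occupancy would indicate overloading.
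- Your primer designs and sample sheet, to exclude index errors.
- About 5 microliters of each library, unpooled.

For the second attempt, we would:

- Check fragment sizes and repeat the cleanup with roughly 0.8x beads if dimers appear.
- Quantify by qPCR and pool by molarity.
- Load about 25% lower with 20 to 30% PhiX, allowing for the reads this takes. Sharing a lane with diverse libraries is more economical if the indexes are compatible.
- Confirm the balance on a small run first.

Any weak library can usually be rescued with four to six cycles using P5 and P7 primers. Keep your first-round PCR products too, since they can be reindexed without touching the genomic DNA.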